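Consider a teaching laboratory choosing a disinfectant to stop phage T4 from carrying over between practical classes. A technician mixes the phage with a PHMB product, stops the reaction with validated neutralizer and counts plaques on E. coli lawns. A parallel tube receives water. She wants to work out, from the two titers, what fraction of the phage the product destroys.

Start with C separate infectious particles per mL, of which a fraction s survives. PHMB may collect survivors into aggregates averaging m infectious particles. Each aggregate produces one plaque, so the measured titer is T = Cs/m, giving:

log₁₀(C/T) = −log₁₀(s) + log₁₀(m).

Apparent kill thus exceeds true kill by log₁₀(m), and two titers cannot separate the terms. The neutralizer control lacks active PHMB, so it says nothing about m.

However, s cannot increase with time or depend on the dilution plated, whereas m can do both. Therefore, sample at 0, 2, 10, 20 and 30 minutes and plate consecutive tenfold dilutions. Rebounds beyond control scatter suggest that m is changing. Adjacent dilutions plated equally should split N plaques 10:1, so the weaker count is binomial, with mean N/11 and standard deviation √(10N/121), or about 0.29√N.

Repeated failure of either check leaves inactivation unquantifiable. Since m ≥ 1, the highest reliable titer at or after the contact time gives minimum survival. A constant m passes both checks, so passing establishes only plaque reduction. The real bias is unmeasured, but electron microscopy can reveal intact aggregates.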